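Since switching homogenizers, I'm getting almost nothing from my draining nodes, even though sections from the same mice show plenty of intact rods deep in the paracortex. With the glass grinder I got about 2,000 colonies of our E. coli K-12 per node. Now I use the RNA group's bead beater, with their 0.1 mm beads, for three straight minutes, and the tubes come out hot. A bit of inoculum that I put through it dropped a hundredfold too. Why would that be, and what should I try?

You're almost certainly killing the bacteria in the bead beater. Beads of 0.1 mm are meant for breaking open bacterial cells, which is why the RNA group uses them, and three continuous minutes adds enough heat to kill more. The hundredfold drop in your inoculum confirms it, and would take 2,000 colonies down to about 20 per node.

The simplest fix is to go back to the glass grinder, using 0.5 to 1 mL of cold PBS per node. If it's unavailable, use a disposable pestle in a microcentrifuge tube, or press the node through a 70 µm strainer with a syringe plunger and rinse well. Plate the whole suspension rather than a cleared supernatant, since many bacteria will be associated with cells.

If you need the beater for throughput, switch to one or two steel or ceramic beads of about 3 mm, which break up tissue while largely sparing bacteria. Start with 15 to 20 seconds at a low setting in chilled tubes, rest them on ice for a minute, and repeat only until the node is dispersed. The tubes should never feel warm. Cooling alone won't rescue the small beads, because they will still lyse cells. Also make sure you're using plain PBS and fresh tubes, with none of the RNA group's lysis buffer.

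Before using more experimental mice, add about 2,000 CFU to naive nodes and process them by grinder and by the new settings, in triplicate. Plate these beside the same inoculum left unprocessed, and look for roughly 80% recovery or better. If the beater still falls short, reduce the speed and time or stay with the grinder. If spiked recovery is good but real nodes remain low, split a node between the two methods to check that the tissue is fully dispersed.

Treat the counts you've already collected with the beater as unusable, since the killing is too variable to correct with a multiplier.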